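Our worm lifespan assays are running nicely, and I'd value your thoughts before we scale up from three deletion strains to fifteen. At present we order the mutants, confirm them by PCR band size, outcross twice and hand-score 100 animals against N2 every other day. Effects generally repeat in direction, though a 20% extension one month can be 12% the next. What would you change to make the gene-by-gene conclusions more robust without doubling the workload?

I'd spread the same effort over more independent experiments, with three runs of about 50 to 60 animals per strain. A 20% extension one month and 12% the next is ordinary for lifespan work, and variation between runs is something extra worms within a run can't fix. Use staggered blocks of about five mutants, each with its own generous N2 group, and reshuffle the strains between blocks. That should pick up effects of the size you're seeing, though those under 10% will need more.

The bigger risk to individual conclusions is genetic background, since two outcrosses leave about a quarter of unlinked mutations and more near the deletion. Screen as you are, then take hits to four to six outcrosses against your own N2, keeping wild-type siblings as controls. Confirm the genes you intend to make claims about with a second allele, a CRISPR deletion or rescue. Add a PCR primer inside each deletion too, because some deletion strains retain a wild-type copy elsewhere. Freeze everything promptly and thaw fresh N2 every few months.

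Have someone code the plates so scoring is blind. Keep strains unstarved for three generations beforehand, and standardise synchronisation, plate age and bacterial preparation. Split each strain over at least three plates, randomise their positions and put a logger in the incubator, as small temperature differences shift lifespan. Fix censoring rules in advance and report bagging and rupture by strain. FUdR saves transfers but alters some mutants' lifespans, so if you use it, confirm hits without it. Scoring on Monday, Wednesday and Friday after egg laying ends costs little precision.

For analysis, report each run's effect against its concurrent N2, then combine those into an estimate with a confidence interval, correcting for fifteen comparisons. Pooling all the worms into one log-rank test overstates your certainty. Including one of your established long-lived strains in each block will also show when a whole run has gone astray.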